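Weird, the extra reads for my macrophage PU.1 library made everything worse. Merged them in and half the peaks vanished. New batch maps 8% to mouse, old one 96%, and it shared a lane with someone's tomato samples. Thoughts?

My bet is that the new batch is mostly tomato, through a wrong index assignment or a file mix-up. Go back to the original reads for now, since 96% mapping gives no reason to distrust that batch.

The quickest test is to align 100,000 new reads to both mouse and tomato, or use FastQ Screen with both genomes. Run FastQC too, and BLAST a few dozen unmapped reads if neither genome fits.

1. If they're mostly tomato and the mouse reads show no PU.1 enrichment, you probably received someone else's sample. Have the facility check the sample sheet against your index sequences and demultiplex again. Your reads may be under another name or in the Undetermined file. Ordinary index hopping is far too rare to explain this.
2. If they're mostly tomato but the mouse reads show good PU.1 peaks, two libraries probably shared an index or were physically mixed. A distinct second index may separate them. Otherwise, align to a combined mouse and tomato reference and keep only confident mouse alignments, for example MAPQ 30 or above.
3. If they're mostly adapter or poor quality sequence, trim and remap. That rescues read-through from short inserts, but adapter dimers need a bead cleanup and resequencing.

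Unmapped reads alone shouldn't remove peaks, because MACS2 ignores them. The damage probably comes from the 8% that did map, which may be adding background or piling onto repeats and upsetting the fragment size estimate. Compare the read totals and fragment sizes in the two logs, confirm the settings matched, and view the new batch alone at strong PU.1 sites, such as the Csf1r locus.

Only merge again if the cleaned reads reproduce your original peaks, and remove duplicates after merging, since it's the same library. If the facility made the error, ask for a rerun, and tell the tomato group, who may have your missing reads.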